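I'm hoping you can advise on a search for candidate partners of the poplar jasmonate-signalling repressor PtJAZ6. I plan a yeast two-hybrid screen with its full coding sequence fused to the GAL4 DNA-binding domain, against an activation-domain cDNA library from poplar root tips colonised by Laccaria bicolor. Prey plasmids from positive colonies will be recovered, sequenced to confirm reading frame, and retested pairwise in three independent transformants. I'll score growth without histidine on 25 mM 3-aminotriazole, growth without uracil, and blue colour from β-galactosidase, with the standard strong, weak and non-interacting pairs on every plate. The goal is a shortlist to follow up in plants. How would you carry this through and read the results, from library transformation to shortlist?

This screen should give you a usable shortlist, made up of in-frame preys that reproducibly activate the reporters only when PtJAZ6 is present.

First, plate the bait with empty activation-domain vector on your selective media. A bait that activated transcription alone would flood the screen, but PtJAZ6 is a repressor, and 25 mM 3-aminotriazole usually suppresses modest HIS3 leakage, so I would expect this routine step to pass.

Transform the library into the bait strain, aiming for at least a million transformants and preferably several times the library's complexity. Count a dilution on medium lacking leucine and tryptophan, and select the rest on medium that also lacks histidine and contains 3-aminotriazole. Restreak colonies appearing over roughly three to seven days, then recover and sequence their plasmids. Discard antisense and out-of-frame inserts, group clones by gene, and assign each to poplar or Laccaria, since the library contains both. Retest each in fresh yeast with PtJAZ6 and with empty bait vector, scoring against your standard pairs.

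Rank preys highest when all three transformants activate all three reporters and independent, overlapping clones were recovered. Keep reproducible histidine and β-galactosidase positives as a second tier, because uracil selection is more stringent and can miss weaker binding. MYC-type factors, NINJA or other JAZ proteins would be reassuring hits. Take the best candidates into co-immunoprecipitation in plants, favouring nuclear poplar proteins and secreted fungal proteins.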